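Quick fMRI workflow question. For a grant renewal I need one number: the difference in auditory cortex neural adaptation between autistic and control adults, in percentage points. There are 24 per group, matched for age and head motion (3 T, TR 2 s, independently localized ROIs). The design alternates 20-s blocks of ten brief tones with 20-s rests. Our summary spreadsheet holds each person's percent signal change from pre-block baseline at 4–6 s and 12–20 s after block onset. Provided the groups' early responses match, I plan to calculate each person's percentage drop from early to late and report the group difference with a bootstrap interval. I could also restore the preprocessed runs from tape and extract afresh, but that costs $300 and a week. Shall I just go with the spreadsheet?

The spreadsheet gives us a drop in BOLD signal, so we need to decide whether a group difference in that drop can be called neural adaptation. Age and motion are matched, and independent ROIs remove selection bias. Dividing by a small early response could make the ratios unstable, but tones usually drive auditory cortex well. Matching early responses also argues against a simple difference in gain.

Now let's follow the signal through a block. Each tone produces a response that typically peaks around five seconds later, then undershoots from roughly ten seconds onward. At 4 to 6 s, we see mostly the first tones' positive responses. At 12 to 20 s, we see later tones' responses added to the undershoots of earlier ones. A group with a shallower undershoot would therefore show a smaller drop even if its neurons adapted identically, and matching early responses would not reveal it. Nor would the bootstrap, which only describes sampling uncertainty. We don't know that these groups differ in undershoot, but our interpretation depends on it, and two summary windows cannot test it.

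Would the tape tell us more? It holds the 20 s rests, where we can see the undershoot after the tones stop and whether the signal settles before the next baseline. That will not perfectly separate vascular from neural effects, since the undershoot can reflect both and the block timing never varies. Still, similar recovery curves would support your simple measure, while different ones would warn us that response shape could explain the result. That is worth $300 and a week for the one number the renewal needs.

I am fairly confident we should restore the runs. We should fit the full block and rest time course with the undershoot free to vary, and report the difference as adaptation only if it survives that allowance.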